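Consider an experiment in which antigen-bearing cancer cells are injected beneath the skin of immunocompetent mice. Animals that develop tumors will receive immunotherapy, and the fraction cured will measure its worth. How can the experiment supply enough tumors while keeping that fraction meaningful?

The instinctive choice, immunodeficient hosts, removes cells the therapy needs. CD8 cells restrain new grafts, so remove them only temporarily: 200 µg intraperitoneal anti-CD8 at inoculation gives dependable take for at least one line, with recovery about three weeks later.

But cure also reflects immune history. In several settings, briefly blocking immunity at implantation defeats radiation plus anti-CTLA4, sometimes despite normal counts. Three weeks after anti-CD8, that is only a possibility, but counts cannot exclude it.

Therefore, deplete only for poor take, treat size-matched undepleted controls too, and compare CD103 on tumor-specific CD8 infiltrates.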